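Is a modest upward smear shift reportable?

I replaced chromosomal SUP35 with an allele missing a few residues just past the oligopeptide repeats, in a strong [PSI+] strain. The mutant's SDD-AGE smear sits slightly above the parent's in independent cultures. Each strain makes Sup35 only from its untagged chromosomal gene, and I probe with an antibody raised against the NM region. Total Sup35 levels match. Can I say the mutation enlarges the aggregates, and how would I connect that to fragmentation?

Yes, you can report larger SDS-resistant aggregates. Comparisons like this can mislead when the cells also express a tagged NM fragment, which can erase a size difference even at single copy and with the matching mutation. Your cells make only the untagged chromosomal protein, and the NM antibody meets it on the membrane, so the ordinary reading holds.

To finish the work:

1. Document the shift. Run parent and mutant in neighboring lanes with equal loading, plot the lane profiles from unsaturated exposures, and show the blot establishing equal Sup35 levels.

2. Measure the soluble pool. Split each lysate, heat one portion in SDS at 53°C and the other at 100°C, and run both on an SDS-polyacrylamide gel. Divide the Sup35 signal entering the gel at 53°C by the signal at 100°C. This gives the soluble fraction, because the polymers stay intact at the lower temperature.

3. Follow seed recovery, since a small shift deserves independent support. Grow both strains in 3 mM guanidine hydrochloride for about 12 hours, stopping before the cells are cured. Wash it out and count heritable seeds at intervals. Counts from untreated cultures alone can miss a mild defect.

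4. Check that the mutant converts soluble Sup35 into aggregates at the usual rate, since polymer growth also affects size. If conversion is unchanged, the combination of slower recovery, larger aggregates and more soluble protein indicates impaired fragmentation.

5. If the differences are marginal, compare both alleles in a background with weakened Hsp104, which can magnify a fragmentation defect.

The size claim stands on the strains and blots you already have, for this prion variant and background. The additional assays are there to establish why the aggregates are larger.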